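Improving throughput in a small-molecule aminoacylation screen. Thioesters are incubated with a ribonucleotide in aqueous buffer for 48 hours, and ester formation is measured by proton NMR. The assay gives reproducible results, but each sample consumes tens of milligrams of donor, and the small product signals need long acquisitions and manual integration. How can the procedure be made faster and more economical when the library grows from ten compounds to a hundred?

Move the screen to 20 to 50 µL reactions read by HPLC or UPLC with UV detection, and keep NMR for confirming hits. At 200 mM, a 25 µL reaction needs only about 1 mg of a typical donor, and the nucleobase provides a sensitive signal that integrates automatically.

The small signals may well reflect your substrate. Near neutral pH, a free 5′ phosphate can strongly suppress acylation, probably by raising the diol's pKa. Unless that nucleotide is essential, try uridine or adenosine, which react more like RNA's phosphodiester-linked end and are barely acylated at the 5′-hydroxyl. A dinucleotide is a costlier alternative. The gain may not hold in every system, so compare old and new substrates with two or three donors first. Tripling the product signal would cut NMR acquisition time about ninefold.

1. Keep your present concentrations and shrink only the volume, since diluting the donor lowers conversion. Use sealed PCR plates, with duplicates, a reference donor and a blank. Adjust donor stocks to the reaction pH just before use.

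2. Quench aliquots at about 6, 24 and 48 hours by diluting 50-fold into cold dilute formic acid, ending near pH 3, where the esters are much more stable. If an early point gives the same ranking, use it alone thereafter.

3. Use a C18 column that tolerates fully aqueous eluent, with acidic ammonium formate and a five-minute acetonitrile gradient. Two hundred injections then take about a day. If retention is poor, try a mixed-mode column or ion pairing.

4. Calculate conversion at 260 nm from the summed 2′, 3′ and bis-ester areas over all substrate-derived peaks. Thioesters also absorb, so run each donor without substrate and use mass detection for assignments if available.

5. Validate against your ten existing compounds before expanding. Reinject one sample throughout a queue held at 4 °C to reveal any hydrolysis while samples wait.

Without suitable chromatography, use 3 mm NMR tubes holding about 180 µL, an autosampler and scripted integration of the anomeric region. That cuts donor use roughly threefold, and a cryoprobe shortens acquisition. Avoid pooling donors, since they can react with each other and distort the ranking.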